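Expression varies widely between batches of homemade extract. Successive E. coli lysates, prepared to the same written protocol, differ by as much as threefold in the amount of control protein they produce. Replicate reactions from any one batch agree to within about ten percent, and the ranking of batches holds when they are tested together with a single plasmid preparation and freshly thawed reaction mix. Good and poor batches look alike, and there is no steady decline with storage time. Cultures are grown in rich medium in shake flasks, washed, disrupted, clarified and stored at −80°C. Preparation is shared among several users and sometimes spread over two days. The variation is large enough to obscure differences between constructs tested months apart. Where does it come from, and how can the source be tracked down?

The likeliest sources are the state of the cells at harvest and the severity of lysis, both of which vary between people following the same protocol. Your side-by-side tests already place the problem in the extracts.

Ribosome content falls as growth slows, so differences in harvest time, flask filling or chilling can matter greatly. Use a fresh starter, fill baffled flasks to a fifth of their volume, and harvest at a fixed mid-log density, typically around OD 3 in 2xYTPG. For lysis, too little leaves a dilute extract and too much reduces its activity. Fix the buffer ratio at about 1 ml per gram of drained pellet, along with sample volume, cooling and sonication energy or homogeniser pressure. Next most likely are pellet carryover after clarification and the overnight pause. Leave the last of the supernatant behind, and pause only with washed pellets flash-frozen at −80°C.

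Start with the batches you have. Tabulate yield against operator, harvest OD and one-day or two-day preparation, then measure protein and run a 4 to 20 mM magnesium series on the best and worst. Low protein suggests incomplete lysis or dilution, while normal protein with poor activity suggests late harvest or harsh lysis. If the gap closes at each batch's optimum, you may only need to tune magnesium per batch.

Then split one culture into identical frozen pellets and have each user process two. Differences between users implicate processing, which you can narrow down by swapping samples after lysis. If this points to heavy sonication and your expression is T7-driven, compare clarified lysate with and without run-off (an hour at 37°C, then a second spin), which can partly restore over-sonicated extract even in strains that normally don't need it. If everyone agrees, have one person process pellets from separate cultures to test growth, including a fresh versus overnight comparison.

Some variation will remain, so pool good preparations into a lot large enough for the whole project and freeze it in single-use aliquots. Run a reference construct on every plate and report results relative to it. For the older data, retest the key constructs together, since normalisation won't remove every batch effect.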